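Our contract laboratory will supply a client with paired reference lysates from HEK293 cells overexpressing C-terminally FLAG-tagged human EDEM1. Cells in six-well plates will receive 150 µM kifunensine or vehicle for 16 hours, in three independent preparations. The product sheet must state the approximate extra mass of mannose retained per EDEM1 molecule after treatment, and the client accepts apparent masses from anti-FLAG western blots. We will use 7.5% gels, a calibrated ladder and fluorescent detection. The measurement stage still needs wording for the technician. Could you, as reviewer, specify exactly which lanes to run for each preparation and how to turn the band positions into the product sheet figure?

EDEM1 enters the endoplasmic reticulum, receives N-glycans at up to about five sites, and normally loses some mannose from them. Kifunensine blocks that trimming. Each retained residue adds 162 Da, so one to four residues on each of five glycans would give roughly 0.8 to 3.2 kDa. Protein made before treatment could dilute the shift, but EDEM1 turns over quickly relative to 16 hours, and any survivors belong in the supplied lysate's average.

During those hours, kifunensine also slows glycoprotein disposal. Molecules that would have been destroyed may therefore reach the lysate. Because EDEM1 undergoes variable signal sequence cleavage, the two populations risk differing in polypeptide mass by as much as the expected mannose shift. The C-terminal FLAG tag detects both cleaved and uncleaved forms, so a simple treated-minus-vehicle comparison would count that difference as sugar.

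After lysis, removing the N-glycans from an aliquot exposes any such contribution. PNGase F suits this purpose because it removes both trimmed and untrimmed chains from denatured protein. Its conversion of asparagine to aspartate affects both arms and largely cancels. Altered site occupancy would not cancel, but kifunensine acts downstream of glycan transfer, making this a lesser concern.

On the gel, glycans affect migration out of proportion to their mass, which is tolerable because the client accepts apparent values. Fluorescent lane profiles allow broad bands or doublets to be averaged consistently, and adjacent lanes limit distortion.

Run four adjacent lanes per preparation, flanked by ladders: vehicle mock-digested, kifunensine mock-digested, vehicle plus PNGase F, and kifunensine plus PNGase F. Convert intensity-weighted band centres using log mass against migration. Subtract the digested treated-minus-vehicle difference from the mock-digested difference. Report the three preparations' mean and standard deviation as apparent extra mannose mass in kDa per molecule. Attribution to N-glycans is reasonably secure, while the magnitude is approximate.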